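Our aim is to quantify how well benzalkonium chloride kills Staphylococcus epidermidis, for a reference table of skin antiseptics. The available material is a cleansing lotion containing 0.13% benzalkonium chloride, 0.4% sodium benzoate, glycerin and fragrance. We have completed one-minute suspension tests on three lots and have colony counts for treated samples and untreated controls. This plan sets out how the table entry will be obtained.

The entry will be measured with 0.13% benzalkonium chloride on its own. Lotion counts could greatly understate its potency, because other ingredients can inhibit a cationic surfactant. Agreement among lots offers no protection, since they share one recipe.

Benzoate, an aromatic anion present here in severalfold molar excess, is our first suspect. Limited antiviral evidence shows that it weakens the related surfactant cetylpyridinium chloride. Whether it does the same in this system must be tested.

We will compare the pure active, the active with 0.4% sodium benzoate, the lotion base and the complete lotion. Active concentration, pH, organic load and contact time will be matched, and neutralization will be verified for each liquid.

The outcome will be log10(control colonies / surviving colonies), corrected for dilution. We will declare antagonism if benzoate lowers it by more than replicate variation. If both liquids leave no colonies, we will shorten contact before judging. Any difference remaining between the benzoate mixture and the lotion will prompt an assay of active content and tests of the other ingredients.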